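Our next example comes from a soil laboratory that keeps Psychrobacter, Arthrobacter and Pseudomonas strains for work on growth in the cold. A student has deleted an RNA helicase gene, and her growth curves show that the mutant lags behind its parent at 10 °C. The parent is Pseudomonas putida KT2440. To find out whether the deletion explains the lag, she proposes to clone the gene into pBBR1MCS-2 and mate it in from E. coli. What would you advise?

Go ahead with pBBR1MCS-2, and compare the complemented mutant with the mutant and parent carrying empty vector. Had she chosen an untested Psychrobacter, we would start with a native-replicon shuttle and try it empty before cloning, because pBBR1 can fail to replicate there. Findings in that genus conflict, so you would check your own strain. But her recipient is KT2440, where pBBR1 replication is well established. Another replicon would gain her nothing. She should confirm her transconjugants as usual and see whether the gene restores growth in the cold.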